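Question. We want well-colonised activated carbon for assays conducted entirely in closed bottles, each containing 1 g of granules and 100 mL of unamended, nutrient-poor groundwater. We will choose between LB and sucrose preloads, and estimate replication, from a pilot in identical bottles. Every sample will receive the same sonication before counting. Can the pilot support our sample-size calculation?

Model answer. Incomplete cell recovery is the obvious worry, but identical sonication keeps the comparison on a common footing.

The pilot does test fuels where supporting nutrients are scarce, which can understate what a fuel could achieve. That misleads when the eventual system is better supplied. Flowing columns, for example, probably accumulate enough nitrogen and phosphorus to explain why sucrose beats LB severalfold around day eight despite losing in bottles.

Here the eventual system is the same closed bottle. Its cumulative mineral supply equals the pilot's, so any limitation belongs in the prediction. Run the pilot as planned, loading about 10 mg substrate carbon per gram. Expect to choose LB, which carries its own nitrogen and phosphorus, and use its between-bottle variance to set replication.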